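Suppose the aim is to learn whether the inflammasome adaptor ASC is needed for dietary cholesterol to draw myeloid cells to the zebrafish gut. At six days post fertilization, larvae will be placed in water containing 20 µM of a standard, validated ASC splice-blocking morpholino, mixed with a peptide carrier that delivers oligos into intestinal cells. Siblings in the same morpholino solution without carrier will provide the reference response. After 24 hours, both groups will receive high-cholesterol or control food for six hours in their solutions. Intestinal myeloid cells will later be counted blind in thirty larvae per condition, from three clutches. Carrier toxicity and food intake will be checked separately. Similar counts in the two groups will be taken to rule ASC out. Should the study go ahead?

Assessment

A six-day-old larva has an open mouth and a working gut, and it swallows the surrounding water, especially while feeding. Both groups will therefore have morpholino against their intestinal lining for thirty hours. That lining is highly endocytic, with specialized enterocytes that take up intact macromolecules. Morpholinos resist nucleases and proteases, so whatever enters can accumulate. Uncharged oligos cross membranes poorly, but only a small amount needs to escape from endosomes. If just 5% of the 20 µM bath concentration were reached inside cells, that would be 1 µM, a plausible level for blocking splicing. I cannot predict the actual fraction, but omitting the carrier does not guarantee that ASC stays intact.

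This matters because of how similarity will be read. If ASC is required and both groups lose it, both will respond weakly to cholesterol, and the matching counts will be taken to exclude the very protein responsible. The control food would reveal a weak response, but could not distinguish shared knockdown from a diet that had failed to work.

The opposite failure gives the same result. Splice blocking leaves existing ASC protein untouched, and a day may be too short to clear it. Validation of the morpholino elsewhere does not establish depletion in this tissue by this route.

Carrier irritation or reduced feeding could alter recruitment, but both are being checked. Thirty larvae per condition, counted blind across three clutches, should also be adequate to detect the loss of a robust response, so neither concern changes my view.

The study should not go ahead with this reference group. I consider uptake without carrier a serious risk, though not a certainty. I would use siblings given a control morpholino plus carrier as the reference, on both diets, and confirm ASC protein depletion in intestines at the time of feeding. Similar counts would argue against a role for intestinal ASC only if that reference responds clearly to cholesterol and the treated guts have actually lost the protein.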